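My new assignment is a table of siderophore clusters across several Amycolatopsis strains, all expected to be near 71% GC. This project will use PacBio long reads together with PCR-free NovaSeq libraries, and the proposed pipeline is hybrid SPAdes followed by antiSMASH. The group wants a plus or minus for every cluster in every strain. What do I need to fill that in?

A rushed table could show minuses for clusters the strains really carry. Above about 70% GC, assemblies that start from short reads can lose over a tenth of the genome. Cluster loss is documented for Pseudonocardia with older nanopore data, and experience varies among labs. SPAdes still starts from the Illumina graph when given PacBio reads, so I will check every strain.

I will request about 70× long-read coverage, drop reads below 500 bases or mean quality 9, and run Canu on those remaining, with Pilon polishing where base accuracy needs it. Then I will annotate both assemblies and compare them by nucleotide alignment, since base errors can conceal protein matches. Contaminants and duplicated ends won't count as differences.

Where SPAdes omits continuously covered regions, I will use Canu's assembly plus any read-supported sequence found only by SPAdes. Otherwise, the hybrid stays.

Before entering a minus, I will also map raw long reads to a relative with that cluster. Only clusters missing from both assemblies, with no specific coverage between well-covered flanks, will get one.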